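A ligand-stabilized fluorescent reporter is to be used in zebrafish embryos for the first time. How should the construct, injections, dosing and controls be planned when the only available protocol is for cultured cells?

Start with mRNA injections and a ligand titration, keeping the cell protocol only as a guide to concentration. The main unknowns are ligand uptake and whether the reporter is degraded efficiently at 28.5 °C, since some destabilizing domains leak at lower temperatures.

Clone the reporter into pCS2+, preserving the validated degron orientation, and make capped mRNA with SP6 polymerase. Inject about 1 nl at the one-cell stage, trying 25, 50 and 100 pg with about 50 pg of mRNA for a stable fluorescent protein in another colour as a reference. Choose the lowest dose that gives clear induction. For tissue specificity or work beyond about two days, use Tol2, with roughly 25 pg each of plasmid and transposase mRNA. Expect mosaic expression until you establish a line.

For a small-molecule ligand, try 1, 10 and 100 times the cell culture concentration in E3, as solubility allows, with matched DMSO ideally at 0.1% and no more than 1%. Dechorionate, use agarose-coated dishes for young embryos, and start dosing at about 6 hours post fertilization. Image 2, 6 and 18 hours later, and refresh the ligand daily. If the ligand is an RNA aptamer, coinject or express it instead, using a nonbinding version as the control.

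Split each injected clutch between ligand and vehicle, and include uninjected embryos with and without ligand to reveal toxicity and autofluorescence. A degron-free reporter shows the maximum signal. Aim for 20 embryos per condition across three clutches, scoring survival and morphology. Measure the reporter-to-reference ratio at fixed settings away from the autofluorescent yolk, and keep ligand in the mounting medium. Add a washout if reversibility matters.

If vehicle embryos are bright, lower the mRNA dose, then try a degron variant suited to lower temperatures. If treated embryos stay dark while the degron-free control glows, inject the ligand to test whether uptake is the barrier. Check your animal approval before raising lines or going beyond five days.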